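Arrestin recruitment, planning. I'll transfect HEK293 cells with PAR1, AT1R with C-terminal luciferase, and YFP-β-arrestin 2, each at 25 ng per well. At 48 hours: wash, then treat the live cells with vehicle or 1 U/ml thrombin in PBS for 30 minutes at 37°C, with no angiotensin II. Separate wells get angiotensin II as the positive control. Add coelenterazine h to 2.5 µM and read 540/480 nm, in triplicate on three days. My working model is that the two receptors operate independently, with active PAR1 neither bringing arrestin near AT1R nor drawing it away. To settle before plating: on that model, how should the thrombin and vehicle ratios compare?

If this experiment misled you despite a good angiotensin II response and a steady vehicle baseline, the cause would have to be something specific to thrombin, which neither control contains.

One candidate is proteolysis of the sensor. However, the luciferase and YFP-arrestin are inside intact cells, beyond thrombin's reach. Thrombin would instead have to cut an extracellular part of AT1R in a way that activated an appreciable fraction of receptors. At 1 U/ml, roughly 10 nM, it is a selective protease, and AT1R has no established tethered-ligand mechanism like PAR1's. I would consider that unlikely.

Another is that active PAR1 could concentrate arrestin at the membrane, raising bystander BRET, or sequester it and lower the baseline. Either can happen with overexpressed proteins, but your model explicitly excludes bringing arrestin near AT1R or drawing it away. Such a shift would count against the model, although it would not prove that the receptors associate. Thrombin could also round the cells, but changes in total light largely cancel in the 540/480 ratio.

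On your model, the thrombin and vehicle ratios should be the same within experimental scatter, giving a thrombin-induced net BRET of about zero. Both raw ratios will be above zero because of donor emission in the 540 nm channel and basal transfer. Angiotensin II should raise the ratio clearly, showing that the sensor could have responded. You can plate as planned.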